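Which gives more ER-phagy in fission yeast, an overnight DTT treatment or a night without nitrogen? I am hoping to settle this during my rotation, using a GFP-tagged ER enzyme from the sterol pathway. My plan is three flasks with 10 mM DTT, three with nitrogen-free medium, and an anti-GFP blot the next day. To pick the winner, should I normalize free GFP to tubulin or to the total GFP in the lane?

Image the same cultures that you blot, and try ranking the treatments by GFP delivered to the vacuole first. Neither normalization separates delivery from proteolysis, and the free band needs both. In fission yeast, DTT can give a weaker band than starvation even though more autophagosomes contain membrane cargo. That comes from just one comparison, with different strains and time points, but it is reason enough not to pick a winner by cleavage.

Put Cpy1-mCherry into your wild-type reporter strain and sample all six flasks at 12 and 24 hours. Use the red channel to outline vacuoles, measure what proportion of cellular GFP lies within them, and blot an aliquot taken at the same moment.

A weaker DTT band alongside equal or higher vacuolar signal points to impaired proteolysis. When the band and the vacuolar signal both drop, report lower delivery. The images are informative whether DTT is hindering digestion or slowing autophagosome fusion.

Book the microscope for both harvests, and make the vacuolar proportion per flask the main plot in your rotation report.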